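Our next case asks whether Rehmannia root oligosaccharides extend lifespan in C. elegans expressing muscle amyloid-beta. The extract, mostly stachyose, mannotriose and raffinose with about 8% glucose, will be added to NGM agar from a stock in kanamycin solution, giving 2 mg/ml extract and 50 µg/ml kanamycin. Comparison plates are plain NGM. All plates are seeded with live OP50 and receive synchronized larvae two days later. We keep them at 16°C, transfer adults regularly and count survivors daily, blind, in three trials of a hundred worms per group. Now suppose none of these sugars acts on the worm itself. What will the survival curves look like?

The kanamycin goes only into the extract plates, and OP50 is sensitive to it. At 50 µg/ml, a standard selection dose, it will stop the bacteria growing from the moment we seed them. Our comparison worms will therefore eat a thick, proliferating lawn, while our treated worms eat a thin layer of arrested or dead cells.

That difference is large enough to matter. Growing E. coli colonizes the pharynx and gut of aging worms and shortens their lives, and preventing its growth typically extends lifespan, very roughly by tens of percent. The thinner lawn may add some dietary restriction. We might hope that the glucose, which can shorten lifespan, would offset this, but it comes to only 0.16 mg/ml, or about 0.9 mM, so we should not expect it to. Blind scoring and three trials will simply make the antibiotic's effect reproducible.

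Provided the worms have enough food, we therefore expect the extract curve to lie to the right of the control curve, with a longer median survival, even though the sugars do nothing to the worm.

To test the extract, we should dissolve it in water and filter-sterilize it, or put the same kanamycin in both sets of plates and seed both with equal amounts of concentrated, pregrown OP50. The second design also keeps the sugars from altering bacterial growth, and under it we would expect the curves to overlap.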